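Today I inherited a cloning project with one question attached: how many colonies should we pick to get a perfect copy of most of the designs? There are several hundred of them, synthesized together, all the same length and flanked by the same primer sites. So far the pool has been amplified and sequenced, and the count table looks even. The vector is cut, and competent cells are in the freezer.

Amplicon counts record what goes into cloning, and the proportions that emerge on plates can be very different. A forecast from this table is therefore my optimistic limit. Nor can I simply pick my way past a shortfall, because a design that has nearly vanished stays hard to find. I will warn people that we might get only half, although the size of such losses is uncertain and some pools stay balanced.

My real forecast must come from the colonies. I want independent transformants greatly exceeding the picks, with only brief outgrowth. I will harvest representative plates containing far more colonies than I intend to pick, sequence their plasmids with little amplification, and keep the remaining plates.

Each design then has a measured frequency p, zero if undetected. Pilot clones tell me the pure, readable fraction u and the perfect fraction q. I will choose N picks so that the mean of 1 − (1 − u·p·q)^N across every design meets our goal, checking progress after each batch. If no affordable N does, I will reclone or reorder the absentees.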